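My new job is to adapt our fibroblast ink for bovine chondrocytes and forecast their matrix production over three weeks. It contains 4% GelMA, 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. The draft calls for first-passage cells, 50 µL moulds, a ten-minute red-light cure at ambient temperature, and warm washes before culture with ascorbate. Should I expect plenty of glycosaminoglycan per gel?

Before forecasting, I need to think about putting living cells through a reaction that stops partway. Reaching the gel point says little about how much reactive material remains, and whatever remains keeps reaching the cells until I rinse it away.

Changing the cell type won't change that chemistry, so most of the DMA could still be free at washing. Fibroblasts suffer much more from it when warm, probably owing to quicker uptake. For chondrocytes I have only a suspicion, but if they behave similarly, I'll get little matrix and wrongly decide that the scaffold doesn't suit cartilage.

I'll first check that they tolerate about an hour at 4 °C. If so, I'll pilot curing and washing at that temperature, with two ten-minute washes of 3 mL each, and fresh medium before any warming. The draft method will run alongside it. If cold protects them, stains on days 0, 1 and 7 should show less delayed death. Some GelMA gels gain stiffness from chilling, which could itself alter matrix production, so I'll chill for a set period and test both groups in compression.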